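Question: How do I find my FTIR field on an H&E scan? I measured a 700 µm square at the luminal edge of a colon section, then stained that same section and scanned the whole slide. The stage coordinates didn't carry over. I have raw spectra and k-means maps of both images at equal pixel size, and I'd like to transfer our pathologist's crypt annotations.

Best answer: Label background in both maps, using raw integrated absorbance and near-white stain pixels, and recluster only the tissue. Plain mutual information (MI) will still drift toward glass-rich windows, because tissue consistently lying on glass counts as agreement. Instead, maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here MI includes background, b is the fraction of pixels that are background in both maps, and m is the fraction in exactly one. Use α = 0.25 and one logarithm base, dropping the last term if b = 0. This softly penalizes tissue–background pairs while letting tissue clusters pair freely.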